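Fusing small lipid vesicles inside droplets in oil is meant to build larger vesicles from a chosen recipe. However, some lipids are retained much less well than others, possibly because they move into the oil. The finished membranes can be considerably more negatively charged than the recipe implies.

Filtering seawater is meant to gather its microbes for a census. The smallest and thinnest can go through the pores, so the census gives larger cells too much weight. The mechanisms differ, but in both procedures the losses fall unevenly, and the output misdescribes the input.

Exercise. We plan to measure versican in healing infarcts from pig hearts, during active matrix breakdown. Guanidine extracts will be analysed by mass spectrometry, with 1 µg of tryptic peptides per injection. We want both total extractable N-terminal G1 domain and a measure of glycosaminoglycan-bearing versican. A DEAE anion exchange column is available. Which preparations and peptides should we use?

Solution. High-salt collection from DEAE favours molecules with charged glycosaminoglycan chains, which correspond to the well-retained lipids and larger cells. G1 released by proteases corresponds to what escapes. Using that peak for both purposes would probably understate total G1. A vesicle maker can try adjusting the recipe, but our starting composition is the unknown, so we must sample before the loss.

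In aneurysmal human aorta, versican and aggrecan G1 signals are actually weaker in the high-salt peak than in the extract. Overall proteoglycan enrichment is only about threefold, and the C-terminal G3 domain tends to rise, masking the fall in protein totals. Whether infarcts show the same net loss needs a pilot.

Dialyse to 150 mM NaCl, pH 7.5, and save extract, flow-through, and early and late peaks. Deglycosylate and digest them alike, then plot log2(late peak/extract) in 50-residue bins. Negative values across G1 would show a net loss. Use the extract for total G1, and test G3 alongside G1 in the late peak for chain-bearing forms, reporting each domain separately.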